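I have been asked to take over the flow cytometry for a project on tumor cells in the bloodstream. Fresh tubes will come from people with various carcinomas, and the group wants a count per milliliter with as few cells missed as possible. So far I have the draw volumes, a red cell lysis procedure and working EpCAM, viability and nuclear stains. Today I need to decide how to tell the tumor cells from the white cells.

Gating out CD45 would cost me real tumor cells, since some carry it, perhaps from leukocyte vesicles. I'll mark white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56 instead, dropping CD56 for neuroendocrine tumors. Among live, nucleated, EpCAM-positive, lineage-negative cells, CD45 in its own channel will only define two subsets, and I'll count both against healthy blood background.

That rescue is partial, because tumor cells can also bear CD3, CD14 or CD16. I'll save lineage-positive, EpCAM-positive events separately for imaging and ideally copy-number profiling before I count or reject them.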